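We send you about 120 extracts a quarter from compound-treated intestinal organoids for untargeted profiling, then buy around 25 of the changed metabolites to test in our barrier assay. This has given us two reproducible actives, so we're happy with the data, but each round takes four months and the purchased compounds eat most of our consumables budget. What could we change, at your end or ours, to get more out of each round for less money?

I'd make candidates earn their purchase in two ways. The cheaper is to include a related compound that reaches the same target or shares the structure but leaves the barrier unchanged. Buy first the metabolites that change only with the active compound, whatever the size or direction, since shared changes are less likely to explain the effect. Send medium too, so we can check each candidate in the raw data, below the peak-picking threshold. One that falls in the organoids but rises outside may be an exported signal, though many decreases are just consumption or reduced synthesis. Check that this ranking keeps your two actives before relying on it.

The other is to move your barrier assay ahead of the purchasing. We could split a pooled extract or conditioned medium into 10 to 20 fractions, you would test them dried and redissolved, and we would identify only what tracks with activity. That could cut 25 purchases to a handful.

Pilot it first with unfractionated treated and control material, a process blank and a sample spiked with your two actives. You'll need more material than for profiling, and we should track the parent compound, since carryover can look like a hit.

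Other savings are available straight away:

- Send fewer extracts by dropping redundant doses and late time points while keeping biological replicates.
- Let us rank candidates across your previous rounds by correlation with barrier effect and relationship to your two actives, and confirm identities by MS/MS before you order.
- Buy the smallest packs, or price a plated metabolite library that would last several rounds. Pools of four or five save assay wells, though opposing effects can cancel.
- Send smaller monthly batches, each with its own controls, so that profiling and testing overlap.

If the pilot shows too little activity to fractionate, use a targeted panel around your actives' pathways for routine rounds, and reserve untargeted profiling for new compound classes.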